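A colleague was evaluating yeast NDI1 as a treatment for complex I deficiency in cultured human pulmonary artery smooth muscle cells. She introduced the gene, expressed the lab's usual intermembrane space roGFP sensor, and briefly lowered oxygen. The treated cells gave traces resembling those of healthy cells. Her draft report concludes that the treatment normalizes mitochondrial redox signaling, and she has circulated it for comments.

Repeat the recording with roGFP in the matrix, the side on which NDI1 works. The present traces show that a signal has returned, but they cannot show where it starts. In mouse glomus cells, NDI1 restores intermembrane oxidation while switching the matrix from losing oxidants during hypoxia to gaining them. Peroxide moving outward may account for the apparently healthy signal.

Examine healthy and deficient cultures, each treated and untreated, using constructs free of extra GFP. Untreated healthy cells are the reference, because NDI1 can dominate even where complex I functions. Track every cell across the whole oxygen cycle. After background subtraction, obtain R = F400/F484 and subtract the resting value from the last hypoxic value. Look for recovery, then validate the sensor with 0.1 mM hydrogen peroxide.

A reversible positive shift confined to treated cultures would mean that the treatment redistributes oxidant signaling. The precedent is slim and comes from unusually oxygen-sensitive cells, so muscle could behave differently. Until she has checked, the report should claim only that the intermembrane response returns.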